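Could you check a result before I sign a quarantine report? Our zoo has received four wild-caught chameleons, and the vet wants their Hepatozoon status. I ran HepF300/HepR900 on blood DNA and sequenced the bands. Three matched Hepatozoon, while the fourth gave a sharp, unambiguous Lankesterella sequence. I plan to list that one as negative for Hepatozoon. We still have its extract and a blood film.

List the fourth as "Lankesterella present, Hepatozoon undetermined." Despite their intended target, these primers preferentially amplify eimeriorinids such as Lankesterella when both parasites are present, so Hepatozoon can leave no mark on the trace. Evidence for this is sparse, but checking is easy.

Run the remaining extract with the hemogregarine-specific HEMO pair or a calibrated melt-curve qPCR, and search the film for gamonts. Finding them establishes hemogregarine infection, whereas a blank film cannot exclude a light one. Sign off "not detected" only if the independent molecular test is negative too.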